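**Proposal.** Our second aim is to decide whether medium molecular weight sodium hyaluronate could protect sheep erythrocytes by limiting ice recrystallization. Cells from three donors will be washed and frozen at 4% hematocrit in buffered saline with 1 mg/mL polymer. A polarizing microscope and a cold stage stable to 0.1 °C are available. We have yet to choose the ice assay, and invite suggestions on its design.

**Review.** Temperature drift is the familiar hazard in measuring ice growth, but your stage is steady enough. The harder choice is the sample, because your question concerns a mixture, while standard assays examine one compound at a time. They cannot reveal behaviour that arises only in company.

The customary polymer-versus-saline test would omit your erythrocytes and should come out negative. Yet limited evidence indicates that hyaluronate does restrain grain growth among sheep cells at about twice your density. You could thus reject the mechanism without having tested it.

Since an apparently inactive additive can become inhibitory when cells are present, compare polymer plus cells with saline plus cells, alongside the cell-free pair. Use matched hematocrits of 2%, 4% and 8% from each donor. Drop 6 μL from about 1.5 m onto a slide at −78 °C, anneal at −8 °C for 20 minutes, and average the ten largest crystals per field to obtain G. Cell-dependent inhibition is indicated if G(polymer + cells)/G(cells) falls clearly below both one and G(polymer)/G(saline). Verify this with a sucrose sandwich assay, and base your conclusion chiefly on the result at 4%.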